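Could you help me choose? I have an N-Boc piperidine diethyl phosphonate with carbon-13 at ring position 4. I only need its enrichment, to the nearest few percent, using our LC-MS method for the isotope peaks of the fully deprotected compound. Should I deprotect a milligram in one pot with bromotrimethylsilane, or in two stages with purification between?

The one-pot route exposes your analyte to reactive material before measurement, and such treatment can turn one compound into another. In plant extracts, for example, mild acidity converts arogenate into phenylalanine and inflates its reading. In your vial, ethyl bromide from the esters may well ethylate some freed amine, even without base. For a pure batch, you would include thiol silica and triethylamine.

To mislead you, though, that reaction must change the ratio of your isotope peaks. A carbon label so far from nitrogen leaves both versions reacting at essentially the same rate, and the ethylated material lies 28 mass units away. Use bromotrimethylsilane alone, evaporate, hydrolyse in aqueous methanol, and read the enrichment as usual.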